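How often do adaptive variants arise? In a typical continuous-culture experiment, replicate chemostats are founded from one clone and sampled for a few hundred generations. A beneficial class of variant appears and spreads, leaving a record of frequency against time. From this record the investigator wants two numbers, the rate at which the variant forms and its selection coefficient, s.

A quick Wright–Fisher fit will put the formation rate about three to five times too high when s is near 0.1, and its credible region can exclude the true value. Nothing looks amiss, even with effective population size matched, because the rate shifts to absorb timing errors while s stays accurate.

The remedy is to infer both quantities from an explicit chemostat model. Let each genotype divide at rS/(S + k), with maximum growth rate r, nutrient concentration S and half-saturation constant k, and wash out at the dilution rate. Track nutrient supply and use, include other beneficial mutants, and simulate random events from inoculation. A neural posterior estimator trained on tens of thousands of such runs then gives estimates for each replicate.

Alternatively, fit Wright–Fisher to chemostat simulations with known parameters, and divide the experimental rate by the resulting ratio of estimated to true rate. Evidence for the size of the bias is limited, so calibrate each culture regime. Near s = 0.001, no correction appears necessary. Either route yields a rate that remains model-dependent.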